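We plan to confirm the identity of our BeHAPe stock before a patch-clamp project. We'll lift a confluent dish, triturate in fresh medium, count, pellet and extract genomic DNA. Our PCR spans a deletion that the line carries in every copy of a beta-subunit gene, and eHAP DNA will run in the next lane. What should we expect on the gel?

Best answer: You are handling live cells roughly just before sampling them, which can leave you measuring their response to you. Merely replating MC3T3-E1 bone precursor cells, for example, switches on a stress signal for hours and inflates the untreated baseline.

Your cells may well react. BeHAPe cells bleb after shear or fresh medium and become hard to seal, so people preparing them for patching use conditioned medium and a fine mesh. But a reaction can only mislead if it reaches the quantity being measured, and a blebbing cell carries the same deletion as a smooth one.

If the stock is right, expect a band shorter than the eHAP product by the length of the deletion, with no full-length band. Triturate, pellet and extract exactly as planned.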